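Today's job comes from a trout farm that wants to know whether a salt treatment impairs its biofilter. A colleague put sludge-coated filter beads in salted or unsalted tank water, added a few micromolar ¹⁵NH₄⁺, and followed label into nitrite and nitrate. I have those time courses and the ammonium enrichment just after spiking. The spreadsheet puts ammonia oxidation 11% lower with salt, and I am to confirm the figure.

Labeled product accumulates at the oxidation rate multiplied by whatever share of the ammonium is labeled at that moment. The spreadsheet holds that share at its opening value, but sludge keeps releasing ordinary ammonium into this small pool. If salt speeds the release, unharmed nitrifiers will make less labeled product. A steady slide of about a fifth in the salted bottles alone would cover most of the difference, and I would still see neat replicates and nearly straight lines.

I need a repeat with ammonium's ¹⁵N fraction measured at zero and three later times in both waters. For each bottle, I will take the area under the curve of fraction against time and divide by the duration. Dividing the slope of ¹⁵N in nitrite plus nitrate by that average gives the corrected rate.

Parallel ¹⁵NO₂⁻ bottles could provide an independent estimate, but sludge may denitrify, so I would first need to recover the lost nitrite label in nitrate. For now, I will tell the farm that the 11% could reflect either slower oxidation or faster ammonium recycling.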